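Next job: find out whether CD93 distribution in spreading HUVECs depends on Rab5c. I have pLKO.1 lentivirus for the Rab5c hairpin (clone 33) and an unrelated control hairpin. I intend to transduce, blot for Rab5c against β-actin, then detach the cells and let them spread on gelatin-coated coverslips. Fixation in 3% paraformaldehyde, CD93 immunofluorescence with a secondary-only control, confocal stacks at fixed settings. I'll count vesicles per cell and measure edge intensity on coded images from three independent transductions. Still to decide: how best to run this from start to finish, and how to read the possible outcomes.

The comparison turns on the two populations differing mainly in Rab5c. Your control hairpin covers transduction and hairpin expression, but not transcripts silenced through clone 33's own sequence. To mislead you, such an effect would have to shift CD93 trafficking appreciably. That is possible, but Rab5c is an early endosome regulator, so it is the likelier cause of a selective vesicle phenotype in healthy cells. The most relevant unintended targets, Rab5a and Rab5b, are easy to check by sequence and blot.

Slower spreading could also change both vesicle counts and edge intensity. It would need to leave the groups at visibly different stages, so recording cell area and comparing similarly spread cells should settle it.

I'd go ahead with your design. Transduce early-passage HUVECs at matched, modest doses, select in puromycin until untransduced cells die, and allow a day's recovery. At about four to five days, blot each batch, aiming for roughly 70% knockdown or better, and include total CD93. Detach without enzymes to preserve surface CD93, plate sparsely, and fix at about 20, 45 and 90 minutes. Permeabilise gently, add phalloidin for outlines, and use one vesicle threshold and a fixed-width edge band throughout.

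More vesicles with a dimmer edge would suggest that Rab5c is needed to return internalised CD93 to the spreading margin. Fewer vesicles with retained surface staining would suggest reduced uptake or endosome formation, while lower signal everywhere would point to reduced abundance. No change despite good knockdown would mean no detectable requirement under these conditions, allowing for residual protein and the other isoforms. A consistent shift supports Rab5c dependence, which you can then confirm with a second hairpin or a hairpin-resistant rescue.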